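How can adding measurements weaken a result? Brush someone's visible hand alongside a rubber one, and both may seem to be touched and to belong to them. A wrong-sided rubber hand lowers the sense of belonging but scarcely alters touch. Average the ratings, and the steady one waters down the changing one, as any unresponsive component would.

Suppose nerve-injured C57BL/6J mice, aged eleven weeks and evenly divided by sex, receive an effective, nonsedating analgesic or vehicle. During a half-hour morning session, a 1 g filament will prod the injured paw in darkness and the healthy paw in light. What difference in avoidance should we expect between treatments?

Each treatment mean again has two components, and will understate a change confined to one.

| Illusion | Mouse test |
|---|---|
| Ownership falls | Male avoidance falls |
| Touch holds steady | Females may have no avoidance to lose |
| Combined rating | Mean across sexes |

The match is only arithmetical. Female failure is a separate observation, thinly documented and unexplained. If it occurs, expect about half the male effect, making a good drug seem weak.

Unlike steady touch ratings, flat vehicle curves mean that the test has failed. Check each sex's controls for a rise in percent time in light between the first and last five minutes, because whole-session totals can look identical. Pool only when both sexes rise and behave similarly. Otherwise, compare treatments within any sex that passes, and call the drug effect inconclusive in any that doesn't.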